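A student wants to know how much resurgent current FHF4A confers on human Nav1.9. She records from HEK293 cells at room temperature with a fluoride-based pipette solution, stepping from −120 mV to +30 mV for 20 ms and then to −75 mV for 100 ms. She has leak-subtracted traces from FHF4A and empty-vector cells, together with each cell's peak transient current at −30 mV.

Once the tail ends, the inward amplitude is F(t) + W(t). The fast, FHF-dependent resurgence F peaks at approximately 2 ms and dies away. The probable window current W requires no FHF, accumulates over tens of milliseconds, and remains. Early samples therefore approximate F, while late samples give W. It follows that the overall maximum may just be W, and early minus late understates F by W's growth. She should report 100 × (early peak)/(transient peak), measured between the empty-vector tail and the onset of W, and list W on its own.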